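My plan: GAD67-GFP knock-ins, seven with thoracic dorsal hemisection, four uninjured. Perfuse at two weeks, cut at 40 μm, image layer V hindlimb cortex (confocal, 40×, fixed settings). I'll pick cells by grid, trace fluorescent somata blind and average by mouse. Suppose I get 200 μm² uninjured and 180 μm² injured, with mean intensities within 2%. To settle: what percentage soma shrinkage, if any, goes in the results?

Let's turn the areas into edges. Treating the somata as circles, 200 and 180 μm² give radii of about 8.0 and 7.6 μm, so we need to explain an inward shift of roughly 0.4 μm.

Could injury lower GFP expression and make us trace dimmer cells too tightly? At 40×, the edge fades over roughly 0.5 to 1 μm. A 2% intensity drop moves a fixed brightness contour by around 0.01 μm, which over a 50 μm perimeter costs about 0.5 μm². We have 20 μm² to explain, some forty times more. Dimming would have to be severe to do that. Saturated pixels could hide such dimming, but at ordinary unclipped settings the matched intensities dispose of it.

Could sectioning mislead us? Somata about 16 μm across mostly fit within a 40 μm section, so we can trace whole cells at their widest plane. Truncation and fixation shrinkage should affect both groups similarly, leaving the ratio nearly unchanged.

We also need to name the cells correctly. GAD67-GFP marks inhibitory interneurons, whose axons the thoracic lesion does not cut. Their shrinkage would be an indirect response to injury, and it tells us nothing directly about corticospinal cell size.

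So we report (200 − 180)/200, a 10% reduction in mean somatic cross-sectional area of GFP-positive layer V interneurons at two weeks relative to uninjured mice. We give the confidence interval from the seven and four mouse means, and apply no correction for brightness.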